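Platelet aggregometry measures how readily platelets clump. With the activating peptide TRAP, calcium-containing saline gives a stronger response than plain saline in rested citrated blood. Minutes after collection, the order apparently reverses, for unknown reasons.

Haemolysis tests grade bacteria by their ability to burst red cells. Some Brachyspira isolates from pigs look weak at a shared low culture density but equal strong strains at a higher one. This too is unexplained.

Both verdicts depend on a setting that was merely held constant.

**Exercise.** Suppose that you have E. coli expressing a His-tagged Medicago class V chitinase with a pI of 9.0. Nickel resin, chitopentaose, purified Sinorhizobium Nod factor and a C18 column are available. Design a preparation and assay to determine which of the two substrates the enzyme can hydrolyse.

**Solution.** Substrates replace diluents or isolates, and enzyme treatment replaces delay or density. Routine pH 8 extraction and pH 5 assay can show chitin cleavage yet miss real Nod factor activity. Evidence comes from one enzyme, and here no single setting has been isolated, so alter three together.

Extract cold at pH 7.5. On elution, immediately add one volume of glycerol and neutralise. Assay fresh in pH 7.0 phosphate, diluting the imidazole instead of dialysing. Accept no negative before trying 0.25 µg/mL enzyme on 60 µM Nod factor for 12 hours at 37 °C, with an empty-vector control.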